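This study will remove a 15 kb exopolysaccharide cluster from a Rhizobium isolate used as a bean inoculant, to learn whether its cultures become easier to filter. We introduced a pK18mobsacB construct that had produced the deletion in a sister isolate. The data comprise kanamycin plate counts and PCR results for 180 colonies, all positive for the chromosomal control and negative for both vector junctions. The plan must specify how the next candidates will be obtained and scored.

Without first crossovers, further screening is unlikely to help, so we will switch to a replicating pVS1 donor. FRT-flanked spectinomycin resistance and sfGFP will lie between the arms, with sacB and eforRed outside. Transformants will grow overnight without antibiotics before plating on minimal medium containing spectinomycin and 10% sucrose. Because free plasmid also confers resistance, only green, non-red colonies confirmed by PCR from outside both arms will count as replacements. Flp will then remove the cassette. This design is unproven in our isolate, so we will first check replication and both selections.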